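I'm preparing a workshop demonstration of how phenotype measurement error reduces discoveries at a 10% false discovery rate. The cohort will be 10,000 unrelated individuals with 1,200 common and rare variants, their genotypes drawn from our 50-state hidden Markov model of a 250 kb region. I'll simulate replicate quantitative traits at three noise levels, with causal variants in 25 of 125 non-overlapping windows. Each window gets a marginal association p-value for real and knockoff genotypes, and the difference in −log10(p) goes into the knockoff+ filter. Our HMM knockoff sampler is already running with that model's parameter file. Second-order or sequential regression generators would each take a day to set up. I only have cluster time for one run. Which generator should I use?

The genotypes will be drawn from a known hidden Markov model, and the running sampler uses that same model's parameters. Knockoff validity depends on matching the genotype distribution, so this sampler should give exchangeable knockoffs by construction.

The usual worry about HMM knockoffs is that a fitted model captures rare variants and their linkage poorly, which can inflate false discoveries. That requires a gap between model and data, and this simulation has none. Population structure and relatedness are also absent because individuals are independent draws. A second-order generator would match only means and covariances, a weak approximation for rare, discrete genotypes. Sequential regression would likewise estimate a distribution that is already known.

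Marginal p-values might seem troublesome because a null window can be associated with the trait through a causal neighbour. However, its knockoff preserves the same relationship with that neighbour. Provided the same test is applied to both, swapping them simply reverses the sign of that window's statistic, which is what the filter needs. Independent measurement noise does not disturb this symmetry.

Power is the remaining risk. Windows average only 2 kb, so tight linkage could make knockoffs resemble the originals closely. Knockoff+ at 10% also needs at least ten selections before it reports any, and there are only 25 causal windows. Weak effects could therefore leave all three noise levels near zero discoveries. That is mainly a matter of choosing effect sizes, which the simulation controls, and it does not justify giving up exactness. Averaging over replicate traits should smooth the jumps caused by the threshold.

I would use the existing HMM sampler. My one precaution before submitting the job is to try a few traits locally at the lowest noise level, setting effect sizes so that discoveries comfortably exceed ten. I am very confident in the choice of generator, and I expect discoveries to fall with noise while the false discovery rate stays controlled, although the steepness of that fall will depend on the chosen effects.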